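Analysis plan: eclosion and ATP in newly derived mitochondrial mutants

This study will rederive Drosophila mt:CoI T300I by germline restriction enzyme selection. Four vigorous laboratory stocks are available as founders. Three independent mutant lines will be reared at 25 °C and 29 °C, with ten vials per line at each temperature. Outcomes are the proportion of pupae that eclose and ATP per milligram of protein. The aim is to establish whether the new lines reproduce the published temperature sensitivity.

Select the founding females by their mtDNA match to the original mutant before specifying any expected effect. Vigour is no guide. Leucine at CoIII 109 causes no defect itself but makes T300I temperature-lethal, whereas the proline in most stocks leaves eclosion and ATP essentially normal.

We will compare complete mtDNA coding sequences from our four cultures and our germline driver with the original haplotype. The closest match with homoplasmic leucine 109 will be the donor. If none qualifies, we will obtain the original lineage. All transgenes will enter through males.

Lines will join the primary analysis only after both sites and homoplasmy are confirmed. Mutants and donor controls will be backcrossed to one nuclear background and compared at each temperature, with vials nested within lines.

A pilot must show blocked eclosion and adult death within five days at 29 °C before full assays begin. Otherwise, CoIII will be rechecked first. Proline lines will be predicted to resemble controls, reported separately as suppressed, and replaced from a leucine donor. They will not count as failed replications.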